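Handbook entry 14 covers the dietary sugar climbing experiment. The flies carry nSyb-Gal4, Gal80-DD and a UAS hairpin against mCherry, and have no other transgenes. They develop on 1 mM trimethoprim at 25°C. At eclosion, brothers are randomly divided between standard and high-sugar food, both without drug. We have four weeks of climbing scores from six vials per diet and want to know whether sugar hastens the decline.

1. Identify the hairpin's target. Trimethoprim and Gal80-DD leave nSyb-Gal4 partly active at 25°C, so a hairpin against a needed gene can harm developing neurons. Such experiments call for rearing on the drug at 18°C. These flies have no mCherry to silence, so keep the existing data and the 25°C routine.
2. Calculate the fraction of flies passing the line for each vial and session, averaging repeat trials. The vial is the replicate because its occupants share food and handling.
3. Plot those fractions against age for both diets. Show the individual vials so that one bad batch of food or one unusual group is visible.
4. Fit a repeated-measures model with diet, age and their interaction, treating vial as a random effect. The interaction tests whether the decline differs between diets.
5. Report deaths beside the scores, because losing weak flies can flatter the survivors' performance.
6. Interpret a difference as an effect of adult diet in this stock. The brothers shared the same upbringing, including antibiotic exposure, before being randomized.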